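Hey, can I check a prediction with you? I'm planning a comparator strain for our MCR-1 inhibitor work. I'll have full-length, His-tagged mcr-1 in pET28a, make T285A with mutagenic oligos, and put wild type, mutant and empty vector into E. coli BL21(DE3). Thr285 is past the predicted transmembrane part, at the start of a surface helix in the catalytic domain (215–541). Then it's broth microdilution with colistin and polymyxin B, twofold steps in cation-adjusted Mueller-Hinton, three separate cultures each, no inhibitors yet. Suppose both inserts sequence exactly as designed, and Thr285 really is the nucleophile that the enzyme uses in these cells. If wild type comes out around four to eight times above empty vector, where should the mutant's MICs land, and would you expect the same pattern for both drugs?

I picture a cell making T285A. It inserts the protein into its inner membrane, with the catalytic domain facing the periplasm, but alanine has no hydroxyl to accept phosphoethanolamine from phosphatidylethanolamine. Given that Thr285 is the nucleophile, essentially nothing gets passed to lipid A. When that cell enters the drug well, its surface is as negatively charged as that of an empty-vector cell, and its descendants stay that way overnight.

Could making an inactive membrane protein leave it more vulnerable? Strong T7 expression can stress the envelope, so I could imagine an MIC one dilution below vector. But the wild type carries a similar burden and still protects four- to eightfold, which suggests that expression is tolerable.

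I also wonder whether the host's own lipid A modification could blur the comparison, since BL21(DE3) can have a raised polymyxin baseline. That background is shared by all three strains, though, and your wild-type shift shows that there is room to see protection above it.

So I expect the mutant's MICs to land at the empty-vector values, within about one twofold dilution, and roughly four to eight times below wild type. I expect the same pattern for colistin and polymyxin B, because both depend on binding the lipid A phosphates, although their absolute MICs may differ by a step. T285A should make a suitable inactive comparator for your inhibitor work.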